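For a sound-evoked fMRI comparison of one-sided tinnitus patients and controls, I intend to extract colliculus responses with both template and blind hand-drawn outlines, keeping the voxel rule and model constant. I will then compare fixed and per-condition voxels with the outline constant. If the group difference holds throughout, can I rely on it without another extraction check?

Yes, provided that "holds" means the differences are similar in size, with confidence intervals narrow enough to show it. Significance alone is a poor guide, because it can change when the estimate scarcely does.

A patient excess can lose significance when outline and voxel selection are switched together, and your plan tests each separately, starting with the likelier main influence. Agreement won't identify the more accurate outline, but your claim doesn't require that. If the estimates agree, state the difference firmly and describe it as robust to those outlines and voxel rules.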